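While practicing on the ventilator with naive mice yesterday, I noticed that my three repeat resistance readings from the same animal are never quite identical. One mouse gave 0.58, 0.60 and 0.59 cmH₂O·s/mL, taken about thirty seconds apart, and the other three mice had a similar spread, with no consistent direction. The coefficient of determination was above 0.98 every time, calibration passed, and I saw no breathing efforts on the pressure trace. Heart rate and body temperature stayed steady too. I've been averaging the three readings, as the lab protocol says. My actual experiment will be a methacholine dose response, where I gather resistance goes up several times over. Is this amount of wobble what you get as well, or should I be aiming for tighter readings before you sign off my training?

That amount of wobble is normal, and you don't need tighter readings. Your values have a coefficient of variation of about 1.7%, which is very good repeatability, and 0.59 cmH₂O·s/mL is a sensible baseline for a naive adult mouse. Small changes in lung volume and the heartbeat keep repeats from being identical. With good fits, no drift and stable animals, nothing here should hold up your sign-off, so keep averaging the three baselines.

A spread of 0.02 will be negligible beside a severalfold methacholine response, and differences between mice will be much larger.

The one thing that changes with methacholine is that successive readings are no longer replicates, because resistance rises to a peak and then falls. Sample every 10 to 15 seconds for about three minutes after each dose, and use the peak or area under the response, whichever your protocol specifies. Fits often worsen somewhat at the highest doses as the lung constricts unevenly, so settle your acceptance cutoff beforehand. A full dose response would be a good use of your next practice mouse.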